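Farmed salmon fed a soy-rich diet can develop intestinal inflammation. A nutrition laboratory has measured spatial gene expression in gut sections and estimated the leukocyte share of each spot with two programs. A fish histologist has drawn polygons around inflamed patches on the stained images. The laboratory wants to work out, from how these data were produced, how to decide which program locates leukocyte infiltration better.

A quick score of polygons against everything else could put the better program last. A spot enters a polygon only when its patch is both inflamed and noticed, and a histologist can overlook whole patches.

Let M be the number of marked infiltrated spots, U the unmarked infiltrated spots, and N the true negatives. A perfect program ranks M and U above N. If marked and unmarked infiltrates score alike, its average precision is about M/(M + U), or one half when half are marked. Marked spots beat all of N but only half of U, so its AUROC is about (N + U/2)/(N + U) = 1 − f/2, where f = U/(N + U). A program detecting only the marked patches scores 1.

The polygons cannot distinguish U from N, so new observations are needed.

1. Since U can occur anywhere, include sections without polygons. Look for unmarked areas where expression estimates and an image-only leukocyte map, averaged by pixel overlap with each spot, are both high.
2. Since the penalty falls on high predictions, select unmarked spots above the section's upper quartile plus 1.5 times its interquartile range. Combine both programs' selections for fairness.
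3. Since grades need reference points, add as many random other spots, plus spots inside polygons.
4. Since expectations sway judgment, have a second histologist grade shuffled, spot-sized crops as low, middle, or high (1 to 3), unaware of origin or prediction. Define the positive grade first.
5. Members of U should outgrade random spots in a one-sided rank-sum test and resemble marked spots, although nonsignificance cannot prove that resemblance. Members of N, perhaps receiving diffused transcripts, should resemble random spots.
6. Since only reviewed spots gain evidence, compare scores under original labels, individual corrections, and exclusion of disputed spots. A changing order leaves the question open.

Without a reviewer, flag sections and report exclusions, leaving labels unchanged. The algebra does not reveal how large U is, and patches both programs miss escape selection. An independent stain can check for them.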